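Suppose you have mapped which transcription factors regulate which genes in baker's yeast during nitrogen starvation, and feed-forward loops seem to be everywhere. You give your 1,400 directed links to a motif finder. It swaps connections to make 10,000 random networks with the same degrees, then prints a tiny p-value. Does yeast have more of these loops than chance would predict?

You can't tell yet. Each random network was made from the last, so all 10,000 may be close relatives. Their spread can be too narrow, inflating significance, and tomorrow's run may disagree wildly. Run at least four seeds, and compare the histograms, means, standard deviations and verdicts. If they differ, swap more before and between samples. If they still differ, the question is unresolved.

Also check what was tested. Many programs use concentration, the loop's share of all connected three-node subgraphs. You asked about count, which can give the opposite answer, so compute both.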